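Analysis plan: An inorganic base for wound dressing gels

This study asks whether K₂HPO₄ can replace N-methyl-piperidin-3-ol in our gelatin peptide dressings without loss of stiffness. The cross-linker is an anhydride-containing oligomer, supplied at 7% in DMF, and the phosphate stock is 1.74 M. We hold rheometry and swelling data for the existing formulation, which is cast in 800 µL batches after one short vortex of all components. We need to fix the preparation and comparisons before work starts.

**Main requirement.** Every phosphate batch must be a clear solution of peptide and base before it receives oligomer. Concentrated K₂HPO₄ produces a temporary white precipitate with the peptide. Under our existing routine, cross-linking would begin around that solid, and we could blame the base for weakness caused by mixing. We will not add phosphate last, which would also overlap dissolution with reaction, or lower its dose, which would leave fewer reactive amines.

**Procedure.**

1. We will add 40 µL of phosphate stock to 360 µL of 33.3% (w/v) peptide, giving 174 mM phosphate and 30% peptide.
2. We will mix thoroughly for no less than 30 s and continue until no turbidity remains. The operator will record clarity for each tube, and no cloudy tube will proceed.
3. We will add 400 µL of oligomer, which halves both concentrations and defines time zero.
4. We will vortex for 5 s and transfer to the mould immediately.
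5. We will cast organic-base controls from the same peptide and oligomer lots by the existing routine.

**Timing.** We expect phosphate gels to take around three times as long to set. A rheometer time sweep for each base will determine handling and curing times, so that slow setting is not misread as low final stiffness.

**Outcomes.** The primary outcome is swollen storage modulus after washing. Water content and salt-corrected dry mass are secondary. We will report differences from the controls with confidence intervals, treating each independently mixed batch as one replicate.

**Interpretation.** Broadly similar properties are expected, although dry mass may be lower if a pre-derivatised oligomer is used. Any weak gel will first prompt a review of its clarity record. Because the evidence for this procedure is slim, we will confirm in an oligomer-free tube that our peptide redissolves before casting begins.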